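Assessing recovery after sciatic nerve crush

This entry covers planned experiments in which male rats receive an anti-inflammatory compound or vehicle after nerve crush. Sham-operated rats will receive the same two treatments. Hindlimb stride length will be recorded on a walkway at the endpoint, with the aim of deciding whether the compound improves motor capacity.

1. Add an endpoint swim, measuring speed over continuous stretches without wall contact. In female mice after 12 weeks of cervical cord compression, Mir21 knockouts stride shorter than wild types yet swim faster. That reversal is not established in rats with nerve injury, but if it applies, gait could make you discard a useful compound.
2. Count paw withdrawals to a von Frey filament suited to rats, because altered sensitivity might influence stepping.
3. Test both sham groups and compare strides at matched speed, to separate injury effects from pace and baseline differences.
4. If swimming and gait rank the treatments alike, keep using gait, since the check shows no conflict.
5. If they conflict and shams share the stride gap, compare each treatment with its own shams, because the gap does not require injury.
6. If they conflict only after injury, first try repeating gait and filament tests with a non-sedating analgesic and with its vehicle. A gap that closes only with analgesic supports guarding against pain.

"Can we be sure swimming will give the right answer in our rats?"

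No. Pain could affect swimming too, and some deficits could escape it. It can expose a disagreement that the walkway alone cannot, so run it and report conflicting results separately.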